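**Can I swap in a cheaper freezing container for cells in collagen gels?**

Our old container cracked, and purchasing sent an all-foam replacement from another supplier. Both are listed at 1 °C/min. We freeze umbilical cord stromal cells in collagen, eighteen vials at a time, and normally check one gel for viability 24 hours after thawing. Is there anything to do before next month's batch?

**Best answer:** Yes, measure its cooling curve. Identical ratings can hide a roughly threefold gap in cooling time. Run a logging thermocouple into one vial of freezing medium, load the other seventeen, seal the lid and record about four freezes. You want −10 to −40 °C to take around half an hour. If it is much quicker, add insulation and recheck.

Your usual check can pass cells that will secrete poorly, stop growing and die later. Follow trial gels through day four, comparing VEGF, cells per gel and dead fraction with never-frozen gels.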